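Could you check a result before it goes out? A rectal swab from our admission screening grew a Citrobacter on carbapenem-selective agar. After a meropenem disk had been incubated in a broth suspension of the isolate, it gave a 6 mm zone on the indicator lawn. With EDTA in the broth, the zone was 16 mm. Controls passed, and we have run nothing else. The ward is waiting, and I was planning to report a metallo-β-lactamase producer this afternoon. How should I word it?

Do not name a metallo-β-lactamase (MBL) yet. Selective growth does not prove resistance, and your assay uses roughly 500 times the cell density of broth microdilution. A weak chromosomal serine enzyme, such as SED-1 in *Citrobacter sedlakii*, may then exhaust the disk. EDTA may restore the zone by suppressing the cells.

1. Report the zones with "mCIM/eCIM positive; carbapenemase and enzyme class unconfirmed; susceptibility and molecular results pending." Keep interim precautions.
2. Obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Resistance with an MBL gene confirms your reading. Susceptibility with negative PCR only suggests a false positive, because IMP-27 producers can look much the same.
3. Complete inhibitor tests or sequencing before dismissing the result or lifting precautions. Repeat the inactivation test with imipenem and imipenem-relebactam disks, using known serine and MBL controls throughout. Recovery with relebactam supports a serine enzyme.
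4. Incubate a 10 µL loopful with a meropenem disk in 400 µL water for two hours, with and without 50 mM EDTA, then plate the disks. This tests EDTA without growth. Compare with the controls instead of applying the 5 mm rule, since this much EDTA probably inhibits the indicator.
5. Place EDTA and meropenem disks close together on a lawn of the isolate. Absent synergy argues against an MBL.
6. Repeat the inactivation test with twofold inoculum dilutions, and measure MICs from 5 × 10^5 to 10^8 CFU/mL. Rapidly fading inactivation supports an inoculum effect, although true carbapenemases can show one too.
7. If doubt remains, sequence for missed carbapenemases, including GES, IMI and IMP variants, and check read depth for amplification of the chromosomal β-lactamase gene.

Steps 2 and 3 matter most. Evidence for this false positive is thin, its mechanism is inferred, and the follow-up zones have no validated cutoffs, so rely on your controls.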